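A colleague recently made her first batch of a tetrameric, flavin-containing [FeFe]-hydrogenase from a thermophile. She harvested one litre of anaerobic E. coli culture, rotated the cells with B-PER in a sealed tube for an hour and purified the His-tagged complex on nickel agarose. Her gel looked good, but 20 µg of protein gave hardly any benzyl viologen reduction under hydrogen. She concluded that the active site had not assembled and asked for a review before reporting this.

The conclusion is premature, because enzyme inactivated during extraction would give the same gel and the same flat trace. With a complex like this, a detergent protocol can lower specific activity by well over an order of magnitude without preventing purification.

She should repeat the preparation by sonication, using 10 mL of binding buffer supplemented with 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Her wish to exclude air was sensible, but saturating the buffers with nitrogen and keeping the material under argon can suffice. With the tube in ice water and the tip submerged, she can use 20% amplitude in 5-second bursts separated by equal rests. Three to five minutes of pulses is an untested starting point at this volume, so she should watch for protein release to level off.

She should then clarify, purify and compare activity per milligram with her first batch, assaying the extract too. Rescue is not guaranteed, as experience is limited to one complex, and it would not distinguish detergent damage from oxidation or cofactor loss. If her resin permits, she should also test buffers with and without fresh dithionite.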